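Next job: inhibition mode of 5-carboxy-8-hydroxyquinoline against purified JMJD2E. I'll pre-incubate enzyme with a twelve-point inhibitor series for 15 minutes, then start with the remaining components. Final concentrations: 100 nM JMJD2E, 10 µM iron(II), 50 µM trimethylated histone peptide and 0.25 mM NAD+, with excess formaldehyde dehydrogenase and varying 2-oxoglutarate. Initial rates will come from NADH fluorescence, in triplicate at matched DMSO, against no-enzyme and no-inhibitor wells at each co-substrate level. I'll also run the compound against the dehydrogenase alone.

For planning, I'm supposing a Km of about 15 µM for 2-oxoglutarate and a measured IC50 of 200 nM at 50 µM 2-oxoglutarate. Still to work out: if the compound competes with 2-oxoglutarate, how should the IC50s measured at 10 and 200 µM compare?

Let's start with simple competition, where IC50 = Ki(1 + S/Km). The bracket is 1.67, 4.33 and 14.3 at 10, 50 and 200 µM 2-oxoglutarate. Our 200 nM would then imply a Ki of 46 nM and IC50s of 77 and 660 nM, an 8.6-fold shift. That assumes the enzyme takes up a negligible share of the inhibitor.

Now we follow an inhibitor molecule. For 15 minutes it sits with enzyme, without competitor or added iron. It binds through the active-site metal, so much of its binding probably waits for the start. Then iron and 2-oxoglutarate arrive together. Could it strip the assay of iron? Even 600 nM compound could hold only a small fraction of 10 µM. Iron in solution may hold some of the compound, making our Ki an apparent value, but we add the same amount throughout. Slow release from a preformed complex could mask competition, though that would need a residence time of minutes, which is unlikely for this small ligand and would show as curved progress traces.

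During the measurement, our molecule finds enzyme almost as abundant as itself. At half inhibition, 100 nM active enzyme holds 50 nM inhibitor, a quarter of our measured IC50 and a larger share at low 2-oxoglutarate. That is enough to matter, so we write IC50 = Ki(1 + S/Km) + E/2. Our Ki becomes 150/4.33, or about 35 nM.

We should therefore expect roughly 110 nM at 10 µM and 550 nM at 200 µM, about a fivefold rise instead of nearly ninefold. Competition will still be clear, and we shouldn't read the smaller shift as mixed inhibition. If only part of the enzyme binds inhibitor, the ratio will lie between those values. We should fit the rates with the Morrison equation and expect IC50 to rise linearly with 2-oxoglutarate.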